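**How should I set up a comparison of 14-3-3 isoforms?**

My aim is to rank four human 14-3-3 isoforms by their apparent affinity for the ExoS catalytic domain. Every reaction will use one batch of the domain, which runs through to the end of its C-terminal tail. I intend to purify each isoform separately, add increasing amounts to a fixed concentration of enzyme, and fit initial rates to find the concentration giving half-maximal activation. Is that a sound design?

Yes, mixing is the right design here.

It can mislead when a truncation is inactive and someone concludes that the deleted region is essential. ExoS with its whole tail removed still binds 14-3-3β, but is inactive when the separately purified proteins are combined and active when they are co-expressed. A construct like that should be co-expressed with its partner before its inactivity is interpreted.

Your domain has its tail, and that form is activated by added partner. You also need known amounts of each protein at every point on the curve. Separate stocks provide that, whereas a co-purified complex would bring partner into the reaction before you had added any.

Measure the stock concentrations, and express all four isoforms consistently as either monomers or dimers. Hold the enzyme, substrates and buffer constant, include a point without partner, and take rates from the linear part of each reaction. Go ahead with the four titrations, and report the fitted values as apparent affinities under your assay conditions.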